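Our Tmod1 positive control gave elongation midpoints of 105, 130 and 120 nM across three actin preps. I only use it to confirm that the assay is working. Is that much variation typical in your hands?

Yes, that's normal for this assay, and quite tight for three separate actin preps. Your values average 118 nM with a standard deviation of about 11%, and fit the roughly 100 to 200 nM usually reported for Tmod1 without tropomyosin. Your assay is working, so carry on.

As a working rule, I'd accept anything within twofold of your average. If the midpoint goes beyond that or climbs steadily, try a fresh Tmod1 aliquot first.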